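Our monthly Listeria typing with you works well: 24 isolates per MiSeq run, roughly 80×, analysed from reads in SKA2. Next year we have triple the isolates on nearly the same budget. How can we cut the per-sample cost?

I'd put more isolates on each run, since SKA2 works well at 40 to 50×.

- At your current yield, 48 isolates would average 40×, while 72 would give a marginal 27×.
- If you use v2 kits, switch to v3 600-cycle. Its 13 to 15 Gb should cover all 72 at roughly 60× in one monthly run.
- Libraries will then dominate the cost, so validate half or quarter volume reactions and buy enough indexes for 72.
- If that still exceeds the budget, get a quote for outsourced NextSeq sequencing, provided the turnaround suits you.

Pool carefully, because near 20× SKA2's default minimum k-mer count of 5 can discard most real SNPs, creating false clusters. Below 30×, choose `--min-count` using `ska cov` (about 3 at 20×). You may still miss roughly 10% of SNPs, so repeat shallow isolates near your cluster threshold.

Before switching, downsample a previous run to 20×, 30× and 40× and confirm that your distances and clusters hold.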